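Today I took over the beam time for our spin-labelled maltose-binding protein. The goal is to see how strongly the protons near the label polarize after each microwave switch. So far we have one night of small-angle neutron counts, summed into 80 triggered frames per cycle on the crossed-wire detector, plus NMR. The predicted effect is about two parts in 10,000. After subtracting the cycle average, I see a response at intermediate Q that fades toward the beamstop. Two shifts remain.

I cannot yet attribute that fading to the protein. Wire detectors can modulate in time with their frames, by roughly 7 × 10⁻⁴ per pixel, with different phases in different rows. Leaked beam spreads that modulation along the wires, where it could cancel my low-Q response. My subtraction removed only what stays constant.

The next shift therefore goes to matched buffer, with identical microwaves, trigger, frames, geometry and beamstop. If I reposition the stop to reduce leakage, I must repeat the protein too. I will not normalize by a beam spot, since its flicker may be mostly instrumental.

With both runs on one scale, I will remove each cycle mean to get Z, then calculate (2/80)ΣZ cos(2πk/80) and its sine counterpart over frames k. Protein minus buffer, for both coefficients at every Q, is what I will fit.

The size I quoted comes from one detector, so I will map our bright-pixel phases for row steps. Finally, I will fit the protein alone with NMR-constrained incoherent scattering and a smooth background in Q and time, treating disagreement as systematic error.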